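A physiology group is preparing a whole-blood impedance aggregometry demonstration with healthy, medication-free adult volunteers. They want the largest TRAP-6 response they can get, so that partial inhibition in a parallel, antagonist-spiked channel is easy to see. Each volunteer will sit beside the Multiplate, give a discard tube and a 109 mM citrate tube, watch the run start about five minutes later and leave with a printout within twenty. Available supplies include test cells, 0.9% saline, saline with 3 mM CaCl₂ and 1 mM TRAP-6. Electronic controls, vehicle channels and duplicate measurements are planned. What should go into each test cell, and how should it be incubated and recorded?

The Multiplate registers rising impedance as platelets stick and accumulate on its wires. The group wants that rise to represent the donor's full TRAP-6 response, so that any shortfall reflects the antagonist. This requires enough agonist, enough calcium and platelets that are ready to respond. Adding 20 µL of the 1 mM stock to 600 µL gives about 32 µM, a strong stimulus. Citrate lowers free calcium, but the calcium-containing saline partly restores it while leaving the sample anticoagulated. The discard tube limits contamination from the puncture, and medication is excluded.

Readiness is what the timetable takes for granted. Platelet responses are unsettled just after collection, and blood tested within minutes can aggregate less, and more variably, than blood that has rested. The usual working window for this assay starts about thirty minutes after the draw. A run at five minutes therefore risks shrinking the very response they want to maximize. Electronic controls test only the instrument, while duplicates and vehicle channels share the same fresh blood, so all could agree on a submaximal value. Inhibition might still be visible, but with less room to see it.

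I would change the appointment and keep the chemistry standard. Fill the citrate tube completely, invert it gently and leave it capped and still at room temperature for thirty minutes, using the same interval for everyone. Volunteers can give blood before an introductory talk and return to watch, or receive their printout later. The visit will need about forty-five minutes if they stay throughout.

After the rest, gently remix the blood. Put 300 µL of saline with 3 mM CaCl₂, prewarmed to 37 °C, and 300 µL of blood into each cell, with antagonist or an equal small volume of vehicle. Incubate with stirring at 37 °C for three minutes, add 20 µL of TRAP-6 and record for six minutes. Print the paired curves and express inhibition as the percentage fall in mean area under the curve relative to vehicle.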